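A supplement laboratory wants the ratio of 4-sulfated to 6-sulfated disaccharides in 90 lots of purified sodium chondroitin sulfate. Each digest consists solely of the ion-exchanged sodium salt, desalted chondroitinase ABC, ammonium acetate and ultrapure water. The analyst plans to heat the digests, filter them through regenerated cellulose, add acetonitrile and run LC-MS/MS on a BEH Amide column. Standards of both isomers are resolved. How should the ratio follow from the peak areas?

Each resolved peak has area A = response factor k × concentration. Overlap would add part of its neighbor's area. That reportedly develops when calcium-containing digests run on BEH Amide, which is why they receive 2.5 mM EDTA after digestion.

The calcium load is buffer calcium + specimen calcium × specimen volume/digest volume. Here neither buffer nor specimen supplies any, so both terms vanish and EDTA has no established benefit.

Heat, filter and inject as planned, with routine resolution checks. Obtain each k from its standard, and the ratio is (A₄/k₄)/(A₆/k₆).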